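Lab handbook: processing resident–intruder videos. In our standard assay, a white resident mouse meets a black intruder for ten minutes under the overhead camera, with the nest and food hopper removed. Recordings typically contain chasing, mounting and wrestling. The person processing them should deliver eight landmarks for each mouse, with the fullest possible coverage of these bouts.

1. Create a single-animal DeepLabCut project (`multianimal=False`), although there are two mice. It always outputs every named point. Multi-animal mode loses points while sorting wrestling bodies into individuals, and labeling more frames hardly changes that.
2. Define 16 parts, from `resident_nose` to `intruder_tailbase`, linking only parts of the same mouse. Coat color lets the network learn identity directly from these labels.
3. Label both mice in every selected frame, including many fights, because contact is where this setup pays off.
4. Add roughly 200 frames at a time. Stop when held-out accuracy flattens, since further effort buys little.
5. Validate on hand-labeled fighting and quiet clips, as the supporting evidence is slim. Report the share of all true points recovered with the right mouse and landmark within your distance tolerance. Scoring only the predicted points conceals missing ones.
6. Tally location, landmark and identity mistakes separately, and flag jumps or stretched bodies. Compulsory predictions sometimes land badly.
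7. Delete footage from before the intruder enters and after it leaves, because an absent mouse still gets coordinates.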